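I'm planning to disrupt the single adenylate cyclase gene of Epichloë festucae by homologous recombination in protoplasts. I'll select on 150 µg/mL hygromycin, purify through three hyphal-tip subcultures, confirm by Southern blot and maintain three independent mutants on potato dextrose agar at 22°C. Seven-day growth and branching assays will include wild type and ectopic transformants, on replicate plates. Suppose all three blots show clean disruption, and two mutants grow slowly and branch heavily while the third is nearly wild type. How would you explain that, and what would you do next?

A freshly disrupted cell loses its cAMP supply and begins growing slowly and branching heavily. It then spends weeks regenerating and growing through three subcultures. Any hypha that acquires a compensating change, such as reduced function of the protein kinase A regulatory subunit, pulls ahead and occupies the margin. That is exactly where tips are picked, so each transfer can turn a rare variant into the whole culture. Hygromycin does not prevent this, and the Southern blot remains clean. With such a large growth advantage available, one takeover among three lines is quite plausible.

Surviving wild-type nuclei could also supply cAMP, but enough to restore growth should generally leave an intact band after three purifications. Alternatively, the two slow strains could carry unrelated transformation damage, but matching defects in two independent lines are much less likely, particularly if the ectopic controls grow normally.

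The likeliest explanation is therefore that slow, highly branched growth is the true disruption phenotype, and the third strain has acquired a genetic or epigenetic suppressor. It is probably no longer a simple knockout when assayed and should be analysed separately.

The next steps are to exclude residual intact gene by sensitive PCR, measure cAMP in all three, and rescue the slow strains with the wild-type gene. Near-normal growth despite absent cAMP would support a downstream bypass. Each transformant should be frozen as early as possible, assayed from fresh stocks with minimal passage, and watched for fast sectors. Comparing early and late isolates, including by sequencing, could identify the change.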